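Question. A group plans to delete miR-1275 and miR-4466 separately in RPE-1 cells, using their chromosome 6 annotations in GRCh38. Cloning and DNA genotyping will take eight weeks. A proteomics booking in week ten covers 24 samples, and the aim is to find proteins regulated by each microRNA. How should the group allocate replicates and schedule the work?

Model answer. Any replication scheme assumes that the treatment removes the molecule. Here that assumption comes from locating very short sequences in a reference with missing regions. Additional sources may lie in those regions, and because every replicate retains them, replication cannot correct the resulting bias.

GRCh38 leaves out most of the hundreds of ribosomal repeats. If these contribute either microRNA, protein changes will be understated in every clone, and the booking could buy a precise but false negative.

Both RNAs match transcribed ribosomal DNA as well as chromosome 6, although this does not establish where the mature molecules originate. Results are inconsistent across laboratories. Deletion can abolish the miR-1275 signal, on evidence from a single line, while the outcome for miR-4466 is unresolved.

The group should therefore search a complete assembly with both mature sequences in week one to list candidate sources. Week nine should be reserved for measuring mature RNA in each confirmed clone against parental cells and a synthetic blank lacking the targets. If both RNAs disappear, four independent clones per deletion and four control clones, each cultured twice, fill the 24 places. If either persists near parental levels, its samples should be postponed while its source is investigated.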